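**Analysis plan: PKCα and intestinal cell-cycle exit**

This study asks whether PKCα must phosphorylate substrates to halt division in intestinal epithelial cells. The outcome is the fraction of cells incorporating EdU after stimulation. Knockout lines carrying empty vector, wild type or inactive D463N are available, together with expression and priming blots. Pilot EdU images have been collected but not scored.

We will add D463H, since failure of D463N alone could reflect lost non-catalytic functions. Both are primed and inactive, but D463N suffers a greater than thousandfold drop in ATP affinity and diverges in cells, whereas D463H resembles or surpasses wild type. Published experience is mixed, so we will titrate ATP binding and check activation-induced turnover ourselves.

Each mutant will be compared with vector and expression-matched wild type. Arrest with either will indicate that catalysis is dispensable here, subject to checking D463H for bypass at endogenous levels. We will favor a catalytic requirement only if both fail and one shows near-normal regulation.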